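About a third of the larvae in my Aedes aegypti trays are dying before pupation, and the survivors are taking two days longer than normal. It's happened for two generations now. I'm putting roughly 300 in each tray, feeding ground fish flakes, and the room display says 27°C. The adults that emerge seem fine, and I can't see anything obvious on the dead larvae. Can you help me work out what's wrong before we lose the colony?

My first suspect is crowding with the wrong food ration, which can cause both slow growth and deaths. Before experimenting, blood feed the survivors and bank egg papers, which keep for two to three months.

1. The larvae may be underfed, particularly if the water is clear and their sizes are uneven. Use about 200 per litre in shallow water, feeding roughly 0.2 mg per larva daily at first, rising to 0.5 to 1 mg for late instars.
2. Excess food may be fouling the water, particularly if it's cloudy, smelly or filmed. Feed smaller portions and change it every two days.
3. The water may be colder than the display says. Log tray temperature overnight, and cover or move trays below 26°C. This explains the delay better than the deaths.
4. The flakes may be stale or the water supply may have changed. Try fresh food, dechlorinated water and trays free of detergent.

Split one hatch between your current setup, half density with the same food per tray, and half density with fresh food, water and clean trays, ideally in duplicate. Recovery in both thinned groups implicates crowding or hunger, while recovery only in the last implicates supplies.

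If all do badly, test fresh casualties for densovirus and microsporidia, bleach the equipment, and restart from eggs laid before the trouble began.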